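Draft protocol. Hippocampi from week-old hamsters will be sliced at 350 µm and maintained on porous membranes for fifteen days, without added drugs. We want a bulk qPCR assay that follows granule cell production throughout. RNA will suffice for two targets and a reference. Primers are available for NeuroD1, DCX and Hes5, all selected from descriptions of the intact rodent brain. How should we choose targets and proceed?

Comments. Every candidate owes its place to expression in intact tissue. That identifies a cell stage, but cannot promise that a whole-sample measurement will follow cell production after explantation, when gene regulation may change. Which markers survive the move has to be learned by experiment.

NeuroD1 looks the natural choice, yet could make failing hamster cultures appear productive. In postnatal mouse slices, its mRNA can linger near baseline for two weeks while granule cell production drops about 90%. That evidence is narrow, and makes it a suspect in hamsters without settling the matter.

1. Start with DCX and Hes5, which in untreated mouse cultures approximately halve by day 3 and later reach 20–30%.
2. Pool four to six slices at cutting and on days 1, 3, 7 and 15.
3. Expose sister slices to BrdU for 48 hours from day 0 or 7, allow 14 further days, and count BrdU/Prox1 cells per dentate area.
4. Drop any target that holds steady while counts decline, and report the rest as relative expression, without converting them to production rates.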